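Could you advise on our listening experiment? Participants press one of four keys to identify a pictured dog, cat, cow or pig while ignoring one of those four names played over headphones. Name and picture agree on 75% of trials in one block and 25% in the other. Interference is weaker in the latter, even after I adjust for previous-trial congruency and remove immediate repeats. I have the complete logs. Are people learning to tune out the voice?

Possibly, but first test whether each spoken name retrieves the key pressed when it was last heard. That was usually several trials earlier, so your adjustments leave the effect in place.

In your 75% block, the retrieved key is right on three-quarters of congruent trials and one-twelfth of incongruent trials. In the other block, both chances are one-quarter. This alone creates an interaction worth two-thirds of the matching benefit.

Return to the unfiltered logs and link each name to its latest presentation within listener and block, whatever the picture. Score `match` as +0.5 when the earlier key is now correct and −0.5 otherwise. Discard first presentations and trials where the current, preceding or linked response was wrong. Then fit a multilevel response-time model with `congruency * block_type`, add `match` on the same rows, and compare the interaction estimates and confidence intervals.

The outcome has varied between labs, so check whether yours shrinks as predicted. If it vanishes, retrieval is a sufficient explanation. If it persists, your design cannot separate tuning out the voice from learning name-response contingencies.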